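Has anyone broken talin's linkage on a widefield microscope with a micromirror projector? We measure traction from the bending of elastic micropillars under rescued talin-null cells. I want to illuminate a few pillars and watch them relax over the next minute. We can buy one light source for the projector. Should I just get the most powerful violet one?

Buy a source near 458 nm. Violet power will not guarantee quick release from PhoCl or PhoCl2c, even under tension, and it can damage cells.

Instead, split talin after residue 447 and coexpress head–mCherry–AsLOV2 V416L with Zdk2–YPet–rod. The pair supports talin's forces for minutes unlit, and V416L rebinds slowly enough for reliable disconnection. Start repeated pulses around 3 mW/cm², and image at 514 and 561 nm, avoiding 488 nm. Scanner timings may not transfer, so shorten the intervals until the colors separate while light-insensitive controls remain unaffected.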